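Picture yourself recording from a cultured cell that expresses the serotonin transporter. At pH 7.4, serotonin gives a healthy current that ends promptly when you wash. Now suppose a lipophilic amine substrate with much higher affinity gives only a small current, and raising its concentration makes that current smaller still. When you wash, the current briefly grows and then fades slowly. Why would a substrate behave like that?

Probably the neutral amine enters the cell, inhibits from within and leaks out again, though it might linger in membrane or tubing. We know the behavior better than its cause. For naphthylpropane-2-amines at the human transporter, external pH 5.5 restores saturation, yet rebinding still slows washout. Jump from a low, nearly saturating concentration straight into saturating blocker at that pH, and decay matches serotonin's. Results vary by lab and compound, so try both pH values and both endings yourself before adopting acid. If blocker erases your tail, call it rebinding.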